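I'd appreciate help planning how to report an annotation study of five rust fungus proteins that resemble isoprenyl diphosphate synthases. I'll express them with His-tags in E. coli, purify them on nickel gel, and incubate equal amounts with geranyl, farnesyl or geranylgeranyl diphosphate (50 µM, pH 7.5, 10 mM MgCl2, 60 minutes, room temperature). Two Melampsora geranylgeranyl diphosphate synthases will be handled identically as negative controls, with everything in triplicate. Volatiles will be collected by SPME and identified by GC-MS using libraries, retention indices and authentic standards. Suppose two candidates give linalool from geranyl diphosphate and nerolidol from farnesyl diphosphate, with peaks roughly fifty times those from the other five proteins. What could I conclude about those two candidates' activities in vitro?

Headspace SPME assays suit typical terpene synthases because their products are volatile and, for most cyclic hydrocarbons, scarcely form without an enzyme. Linalool and nerolidol meet the first condition but not the second. Allylic diphosphates ionise slowly in water, assisted by magnesium, and capture of the cation by water gives these same tertiary alcohols. Identification alone therefore cannot establish catalysis.

For solvolysis to explain the result, however, it would have to run about fifty times faster with two proteins than with five others in the same buffer, at the same magnesium concentration and for the same time. An hour at pH 7.5 and room temperature should give only a small background, and the two negative controls and three remaining candidates already provide a measure of it. Those proteins might shield some substrate by binding it, but at ordinary catalytic concentrations they could not protect 98% of a 50 µM pool.

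The method also assumes that the activity belongs to the tagged protein, whereas nickel eluates can carry E. coli phosphatases. These would mainly produce geraniol and farnesol, which authentic standards distinguish from the observed products and which do not readily rearrange at this pH. The identically purified comparison proteins make a host contaminant less likely still.

Finally, SPME relies on volatility, which falls steeply with chain length. Peak areas can be compared for one product across proteins, but they do not directly rank substrates, and a missing diterpene peak is weak evidence of inactivity on geranylgeranyl diphosphate.

The two candidates can be reported as having terpene synthase activity in vitro, converting geranyl diphosphate to linalool and farnesyl diphosphate to nerolidol. The report should show the control traces and describe the signals as roughly fiftyfold above background under these conditions. Their preferred substrate and role in the fungus remain separate questions.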